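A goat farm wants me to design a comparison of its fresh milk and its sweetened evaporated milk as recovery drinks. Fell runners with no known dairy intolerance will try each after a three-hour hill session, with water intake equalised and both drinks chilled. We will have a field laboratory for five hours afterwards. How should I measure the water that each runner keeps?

The quantity I want is hidden, and the convenient stand-ins are all gross totals. Such totals run high when other things contribute, especially if those things vary between treatments. Seaweed processing offers an example: the solid that calcium brings out of a mild extract is weighed as alginate, although it includes other polysaccharides. Only analysing its composition shows the real yield.

If I simply subtract urine from intake, stool water becomes my unrecognised ingredient. Body weight won't settle matters either, because it includes fluid still sitting in the gut. Either could lead me to recommend the evaporated milk wrongly.

Concentrated milk drinks can be malabsorbed after hard exercise, even without known lactose intolerance, and the additional stool can cancel or reverse an apparent retention gain. For these particular products that is a suspicion, but goat's milk contains lactose too. I'll collect urine and stool separately after both, and subtract urine, 75–90% of stool mass, sweat and respiratory losses from water consumed. Breath hydrogen at baseline and every 30 minutes should flag malabsorption if it rises more than 10–20 ppm. I'll name a winner only if it leads throughout that range of stool water.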